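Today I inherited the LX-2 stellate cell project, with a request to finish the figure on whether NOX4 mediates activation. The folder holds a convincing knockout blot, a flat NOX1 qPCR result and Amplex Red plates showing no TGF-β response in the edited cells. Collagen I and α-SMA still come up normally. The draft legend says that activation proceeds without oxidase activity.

Before anything else, I need to put the untreated knockout beside the untreated control in absolute units. I'll convert all four conditions to H₂O₂/(mg protein × hours), since an unresponsive culture might be producing a lot all the time.

If the knockout baseline is raised, that qPCR doesn't clear NOX1. It can maintain output without extra transcript while p22phox, a subunit it shares with NOX4, goes up. I'll survey the other isoforms and partners and blot whatever changes. More p22phox would be a clue, though it wouldn't prove cause.

Then comes NOX1 siRNA in the knockout, which avoids relying on a stable double mutant that I may never recover. I need to see both peroxide and marker induction fall. To exclude an adaptation to editing, I'll also silence each gene alone and both together in parental cells and another stellate line.

Not every lab finds compensation, so I have to check our own cells. For now, the legend will say that NOX4 loss alone did not prevent activation.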